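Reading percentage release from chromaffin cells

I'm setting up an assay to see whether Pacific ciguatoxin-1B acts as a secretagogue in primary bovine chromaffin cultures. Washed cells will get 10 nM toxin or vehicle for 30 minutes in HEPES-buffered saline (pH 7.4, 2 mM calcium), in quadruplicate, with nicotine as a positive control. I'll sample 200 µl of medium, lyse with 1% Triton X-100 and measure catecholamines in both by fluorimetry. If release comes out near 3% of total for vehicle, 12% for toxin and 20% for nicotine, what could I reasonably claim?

The natural reading is that the toxin stimulates secretion. Fluorimetry cannot distinguish secreted catecholamine from that spilled by broken cells, so lysis is worth considering, but it would require the toxin to rupture roughly an extra tenth of the cells in 30 minutes. That is implausible here. Ciguatoxin acts on voltage-gated sodium channels, and 10 nM is far too little to disrupt membranes as a detergent would. In chromaffin cells, sodium channel activation leads readily to depolarisation, calcium entry and exocytosis, which your 2 mM calcium supports. The low vehicle release indicates little handling damage, and the nicotine response shows that the cultures secrete normally.

Provided the quadruplicates agree, you could reasonably claim that 10 nM Pacific ciguatoxin-1B acts as a secretagogue in these cultures. It raises release about fourfold, or nine percentage points above baseline, which is roughly half of nicotine's net response of 17 points.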